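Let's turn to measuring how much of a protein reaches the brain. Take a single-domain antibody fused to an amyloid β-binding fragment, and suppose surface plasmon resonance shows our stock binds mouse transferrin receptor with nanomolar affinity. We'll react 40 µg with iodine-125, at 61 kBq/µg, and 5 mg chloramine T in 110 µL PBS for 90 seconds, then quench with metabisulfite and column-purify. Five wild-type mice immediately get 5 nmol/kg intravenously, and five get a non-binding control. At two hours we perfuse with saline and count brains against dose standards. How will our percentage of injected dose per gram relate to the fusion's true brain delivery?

Our figure will probably fall far below the intact fusion's true delivery, and may be indistinguishable from the non-binding control, because this much chloramine T is likely to inactivate the protein during labelling.

We can see why from the amounts. Five milligrams in 110 µL is about 45 mg/mL, or roughly 0.2 M. If our fusion is around 40 kDa, 40 µg is about 1 nmol, and we are exposing it to about 20 µmol of oxidant, a roughly 20,000-fold molar excess. Gentle labelling at this scale uses a few micrograms to a few tens of micrograms, which antibody fragments often tolerate. At hundreds to a thousand times that amount, 90 seconds is ample to oxidise methionine and tryptophan, attack disulfides and promote unfolding and aggregation. Metabisulfite stops the reaction without repairing the protein, and a desalting column removes free iodide while leaving damaged protein in our tracer.

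Our surface plasmon resonance result describes only the unlabelled stock. In the mouse, we count iodine whether or not its carrier still binds transferrin receptor. Inactive molecules contribute fully to the injected dose but undergo little transport into the brain, and aggregates are quickly cleared by the liver and spleen. Both effects lower our percentage of injected dose per gram. The control cannot correct for this, since it has no receptor binding to lose, so we could wrongly reject a working shuttle.

Before injecting any mice, we should check whether 5 mg was meant to be 5 µg. We should then label with about that smaller amount, or use a mild Iodogen procedure, and compare labelled and unlabelled fusion in a receptor-binding assay. Once we know the tracer still binds and runs as a monomer on size exclusion, its brain counts can reasonably represent the fusion's uptake.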